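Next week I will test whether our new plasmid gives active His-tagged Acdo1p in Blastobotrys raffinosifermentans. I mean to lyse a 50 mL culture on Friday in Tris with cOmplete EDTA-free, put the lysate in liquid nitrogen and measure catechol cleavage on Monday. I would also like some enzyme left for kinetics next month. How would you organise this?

Move the assay to Friday and leave out the tablet. That cocktail can cut Acdo1p activity by over 90%, and liquid nitrogen would destroy the rest, making a good plasmid look faulty. Refrigerating the lysate instead costs about half its activity in just a day.

Break fresh cells cold, near pH 7.5, without EDTA, and read them promptly against empty-vector and known-active controls. That same day, purify the remainder by metal affinity and desalt into PBS, pH 7.4. It should last about eight weeks at 4°C, so keep your kinetics stock there.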